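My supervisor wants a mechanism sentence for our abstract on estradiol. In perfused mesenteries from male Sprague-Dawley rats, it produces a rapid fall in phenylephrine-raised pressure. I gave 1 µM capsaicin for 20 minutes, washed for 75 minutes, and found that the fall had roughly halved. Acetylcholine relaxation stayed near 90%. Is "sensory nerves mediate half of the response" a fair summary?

Acetylcholine relaxation draws on nitric oxide (NO), hyperpolarization and sometimes prostanoids, so one route can fail without changing the total. By 75 minutes, CGRP released by capsaicin may have removed almost all stimulated NO production, with prostanoids filling in. Your missing half could thus be endothelial NO.

Only one laboratory's work underlies this, so look for it directly. Take companion beds before treatment and 75 minutes after capsaicin or vehicle. After 15 minutes of 10 µM indomethacin, continued throughout, contract them with 70 mM KCl exchanged for equimolar sodium and perfuse 100 nM acetylcholine for one minute. Indomethacin is essential to uncover the loss. If relaxation shrinks while two minutes of 300 nM SNAP works normally, the endothelium is impaired.

Then retest estradiol at matched phenylephrine tone under indomethacin and 100 µM nitro-L-arginine (45 minutes or longer). If vehicle relaxation still exceeds capsaicin relaxation, nerves probably contribute. Back that up with 300 nM CGRP(8–37) in beds never given capsaicin.

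Today you can write, "About half of the response was capsaicin-sensitive, which could reflect sensory nerves or endothelial NO."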